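Why should an infected mosquito fail to become infectious? I've been reading that malaria parasites can form gut cysts in hot conditions and yet never reach the salivary glands, perhaps because the cysts are cleared or don't burst. Gut counts then greatly exaggerate infectiousness. What I take from this is that passing one milestone doesn't establish that the next will be passed.

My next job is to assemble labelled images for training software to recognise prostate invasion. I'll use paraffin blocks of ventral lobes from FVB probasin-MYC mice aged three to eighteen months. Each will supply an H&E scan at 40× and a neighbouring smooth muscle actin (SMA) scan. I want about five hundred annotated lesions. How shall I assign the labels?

I too need to certify a final stage, and the handiest evidence comes from an earlier one, which more cases will have reached. A missing sheath is my gut cyst, and infiltrating carcinoma is my infected salivary gland. If I label by SMA, the software will learn to call confined lesions cancer. The mosquito workers can correct a total with a conversion factor, but I need each label to be right, so I must check lesion by lesion.

In this model, the sieve-like cribriform lesions often lose nearly all SMA while still pre-invasive, with basal cells remaining. I'll add an adjacent keratin 5 or p63 section, checking that benign glands stain. "Unequivocal carcinoma" will mean infiltration of stroma or fat with no basal cells on two levels. Small buds entering stroma from cribriform glands will get a separate "apparent microinvasion" label, and I'll expect their nuclei to be less atypical than those of intraepithelial neoplasia.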